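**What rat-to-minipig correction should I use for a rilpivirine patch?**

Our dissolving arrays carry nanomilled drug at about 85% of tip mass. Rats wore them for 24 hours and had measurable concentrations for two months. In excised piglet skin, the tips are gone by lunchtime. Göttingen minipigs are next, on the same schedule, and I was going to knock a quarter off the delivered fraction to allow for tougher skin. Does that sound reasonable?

**Best answer**

A lasting plasma curve comes only from tips that stay in the skin when the backing comes off. With that much poorly soluble drug, separation can take days in a live minipig, probably because little water reaches the tips. Neither of your models tests this. At 24 hours you could lose nearly the whole dose, so subtracting a quarter won't cover it.

Pilot your finished patch and dressing for 24, 48 and 96 hours, or build those arms into the main experiment. Examine the used arrays and extract the drug from them, the dressings and skin swabs. Draw blood just before removal, several times soon after, daily for a week and weekly thereafter. Surviving tips and a rapid plasma collapse call for longer wear, although you should image insertion if you can, because shallow penetration looks similar.

Go with the shortest tolerated period that clears the tips, brings residue to a plateau and sustains exposure. There is too little evidence to promise a particular duration. Calculate delivery against an intravenous reference, since drug missing from the patch gives only a ceiling.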